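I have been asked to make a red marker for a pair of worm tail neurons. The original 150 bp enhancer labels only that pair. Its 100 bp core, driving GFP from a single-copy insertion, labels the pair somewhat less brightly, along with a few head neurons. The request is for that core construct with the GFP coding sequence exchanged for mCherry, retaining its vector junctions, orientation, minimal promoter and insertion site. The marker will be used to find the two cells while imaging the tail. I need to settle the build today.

A trimmed enhancer with a wider pattern makes me ask what we are assuming about the missing ends. Trouble arises when someone takes an active core as proof that the flanks can be rewritten in the full element. Deletion and substitution produce different spacing and junctions, and the same core can work in one setting and be silent in the other.

Here, though, the core stays in exactly the surroundings in which it was tested. Its neighboring bases, direction, distance from the promoter and genomic position all carry over. Nobody is filling the ends back in or claiming that they do nothing. The green line is the right evidence for this job, so I can do an ordinary reporter swap without a flank series.

First, I will confirm the sequence of the existing plasmid and design primers that exchange only the coding region, leaving the untranslated regions alone.

Second, I will assemble it with a worm-optimized mCherry and sequence the finished plasmid to catch any cloning errors.

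Third, I will insert it at the same landing site, recover a few independent lines using the selection marker, and verify a complete single-copy insertion by PCR.

Fourth, I will cross one line to the green strain and check that red and green coincide in the tail pair. I expect the head neurons to show up too, but they will lie outside the field being imaged.

Fifth, I will check that the cells are easy to find at the stage and exposure the users need, since the two fluorescent proteins differ in brightness and maturation.

Finally, I will outcross and freeze the strain. Its record will say that it carries the 100 bp core and will list all the cells that I see labeled. I can order the primers this afternoon.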